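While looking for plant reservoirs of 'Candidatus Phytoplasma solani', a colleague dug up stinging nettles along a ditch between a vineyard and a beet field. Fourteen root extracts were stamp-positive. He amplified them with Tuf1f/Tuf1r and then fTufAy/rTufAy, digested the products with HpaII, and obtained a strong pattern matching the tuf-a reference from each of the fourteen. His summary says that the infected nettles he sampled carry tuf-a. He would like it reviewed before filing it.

His method suits these samples, and the conclusion follows from the gel.

This assay can mislead when known infections fail to amplify or when a tuf-b pattern is accepted at face value. In beet taproots, it can miss nearly half the infections, which calls for a rerun with fusAF1/tufBR1 and then fusAF2/tufBR1. Apparent tuf-b samples also need a separate TaiI digest or sequencing, because they may be tuf-d.

Every one of his positives gave a clear tuf-a pattern. That leaves no untyped plant to rescue and no apparent tuf-b group in which tuf-d could be hiding. He can finish with the ordinary checks.

1. Match the fourteen stamp-positive extracts to their lanes, so that each call can be traced to a plant.
2. Confirm on the 1% agarose image that the products are about 940 bp. Check that the extraction blank and the water control carried through both rounds are empty, since nested PCR is prone to carryover.
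3. Confirm that HpaII digestion at 37°C went to completion, using the reference lanes as a guide.
4. Check that the tuf-a and tuf-b references were amplified with his sample primers and are plainly distinguishable on the 8% polyacrylamide gel.
5. Sequence a few randomly chosen products, along with one for each stamp genotype if those are known, and align them with references over the fTufAy/rTufAy region.
6. File the gel images with a statement that the standard system typed all fourteen infections as tuf-a.

He has no need to buy further primers or another enzyme for this set. His summary is properly confined to the nettles he sampled, and it can be approved once these checks are complete.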